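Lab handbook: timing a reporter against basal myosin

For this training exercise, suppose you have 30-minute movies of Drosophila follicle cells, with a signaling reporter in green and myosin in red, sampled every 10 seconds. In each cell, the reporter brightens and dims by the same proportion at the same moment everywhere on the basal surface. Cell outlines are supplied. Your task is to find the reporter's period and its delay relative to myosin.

The reporter changes in unison across the basal surface, so the ordinary whole-outline mean is the right measurement. Averaging misleads when a protein pulses at the myosin patch while its overall level holds steady, as myosin phosphatase does. Here, any small region would repeat the time course of the outline.

1. Export the mean of each channel within the supplied outlines. This captures the reporter's cycle, and basal myosin pulses also show up at this scale.
2. Correct for bleaching, because a shared downward trend can distort correlations.
3. Divide each trace by its average, so that both colors can be viewed on one scale.
4. Read the period from the first autocorrelation peak beyond zero. The peak at zero merely matches the trace to itself.
5. Find the shift τ that maximizes corr[myosin(t), reporter(t + τ)]. A positive shift means that the reporter comes later, and each frame counts for 10 seconds.
6. Make the usual inert-fluorophore check, since focus and contraction can affect brightness.

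Report the period and delay from the whole-outline traces.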